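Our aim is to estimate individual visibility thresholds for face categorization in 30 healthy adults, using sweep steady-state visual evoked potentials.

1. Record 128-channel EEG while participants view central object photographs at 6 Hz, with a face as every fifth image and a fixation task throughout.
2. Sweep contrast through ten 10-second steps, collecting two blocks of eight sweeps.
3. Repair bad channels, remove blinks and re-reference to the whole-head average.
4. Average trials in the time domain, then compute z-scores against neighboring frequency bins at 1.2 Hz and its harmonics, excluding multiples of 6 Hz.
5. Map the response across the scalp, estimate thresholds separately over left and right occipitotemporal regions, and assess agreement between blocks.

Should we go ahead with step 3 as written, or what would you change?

The part of step 3 that could shape the result is the reference, since whatever it contains is subtracted from every channel. An average reference can mislead when electrodes are few or clustered over the active region. With 128 channels across the head and a response expected mainly over occipitotemporal cortex, I expect the average to contain little of the face signal. Some response may appear with opposite polarity at distant sites, but that is an ordinary property of scalp maps.

I next wonder whether it could distort the separate left and right thresholds. Any reference affects local amplitude and noise, but this one favors neither side by construction. Mastoids would worry me more because they sit close to the regions of interest and could subtract the response itself. A single vertex reference would pass its own activity and noise into every channel.

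A bad electrode could also contaminate the average, but the outline repairs channels before re-referencing, which deals with that. Blinks have energy near 1.2 Hz, so they matter in principle. Here they are removed, and any remnants not locked to the faces should shrink with averaging in the time domain. Their frontal distribution also makes it unlikely that removing them will take much of the posterior response away. Central presentation and the fixation task limit the concern about eye movements.

Finally, I consider whether the general visual response, which grows with contrast, could spread through the reference and imitate a face threshold. Re-referencing is linear, so it cannot move energy between frequencies. That response stays at 6 Hz and its multiples, which step 4 excludes. The neighboring bins used to estimate noise undergo the same processing as the signal bins, and the block comparison will show how stable the individual estimates are.

I am confident that step 3 suits this aim, and I would go ahead as written.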